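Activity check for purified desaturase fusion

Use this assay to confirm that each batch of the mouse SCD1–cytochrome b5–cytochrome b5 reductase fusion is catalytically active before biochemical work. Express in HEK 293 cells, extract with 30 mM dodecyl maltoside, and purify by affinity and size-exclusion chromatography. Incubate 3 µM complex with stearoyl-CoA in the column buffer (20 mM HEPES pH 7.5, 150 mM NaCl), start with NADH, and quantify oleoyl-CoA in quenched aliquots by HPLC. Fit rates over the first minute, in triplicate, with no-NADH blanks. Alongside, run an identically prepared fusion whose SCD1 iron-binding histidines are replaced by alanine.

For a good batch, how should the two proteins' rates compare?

SCD1 introduces a cis double bond between carbons 9 and 10 of stearoyl-CoA using a diiron centre held by conserved histidines. Electrons pass from NADH to the flavin of the reductase, then to the haem of cytochrome b5, and finally to the irons, which activate oxygen. The fusion supplies this whole chain in one polypeptide, and air-saturated buffer supplies enough oxygen for a one-minute measurement. Replacing the histidines with alanine destroys the iron site, so the mutant cannot desaturate its substrate.

The mutant does retain its reductase and cytochrome domains, and it may still consume some NADH by leaking electrons to oxygen. That would blur an assay based on NADH absorbance, but this one measures oleoyl-CoA directly, and leaked electrons do not make it. Could the mutant preparation instead produce oleoyl-CoA through human SCD carried over from the HEK 293 cells? To obscure the comparison, that untagged enzyme would have to survive both affinity and size-exclusion chromatography in amounts approaching the 3 µM fusion. Only traces are plausible, and they would be present in both preparations. Any oleoyl-CoA already in the protein or substrate appears in the no-NADH blanks and does not increase with time.

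A good batch should therefore show a clear, NADH-dependent rise in oleoyl-CoA over the first minute, reproducible across the triplicates. At this enzyme concentration, each turnover yields about 3 µM product, so even a few turnovers are readily measured by HPLC. The histidine mutant should give a rate of essentially zero, indistinguishable from the no-NADH blanks. That contrast confirms that the batch is active and that the product comes from the fusion's own diiron centre.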